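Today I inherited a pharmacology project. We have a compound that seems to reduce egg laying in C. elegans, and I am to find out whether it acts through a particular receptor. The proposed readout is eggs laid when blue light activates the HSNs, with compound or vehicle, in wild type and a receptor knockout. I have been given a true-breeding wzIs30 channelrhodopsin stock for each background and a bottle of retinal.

My first thought is to dose these stocks directly, but both are wzIs30 homozygotes, and some such animals develop faulty HSNs. If the knockout is more prone to that, its counts could start low and leave the compound little to suppress. I might then call it resistant. Neither vehicle nor wild-type controls would reliably remove that problem. I need heterozygotes, whose HSNs generally form normally and still respond well.

That means four genotyped parents: the two stocks I have, plus a matching partner for each without the transgene. All must be homozygous for lite-1(ce314), to remove light avoidance, and lin-15(n765ts), which wzIs30 rescues.

I will mate transgenic knockout males to nontransgenic knockout hermaphrodites, and do likewise for wild type. Then I will pick late L4 daughters showing YFP. Since their mothers have no transgene, fluorescence proves they came from mating. Every repeat needs new crosses, or selfing will give me homozygotes again.

The daughters get 24 hours on all-trans retinal, with some kept off it as controls. I will split each genotype between compound and vehicle, about 20 worms per group, and count eggs over 60 seconds of blue light. I will also log latency and the share that lay nothing.

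Before interpreting anything, I must look at HSN cell bodies, processes and vulval synapses in both genotypes and any later rescue line. If knockout neurons are still malformed, I cannot explain the difference by signaling alone.

Could I save time by discarding bloated homozygotes? Not safely, because the knockout may itself retain eggs, and I would be selecting an unrepresentative subset.

I have only qualitative evidence for the damage, with no rate or mechanism. While both doses are on my bench, I will compare their anatomy and baseline egg retention to see how much it matters here.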